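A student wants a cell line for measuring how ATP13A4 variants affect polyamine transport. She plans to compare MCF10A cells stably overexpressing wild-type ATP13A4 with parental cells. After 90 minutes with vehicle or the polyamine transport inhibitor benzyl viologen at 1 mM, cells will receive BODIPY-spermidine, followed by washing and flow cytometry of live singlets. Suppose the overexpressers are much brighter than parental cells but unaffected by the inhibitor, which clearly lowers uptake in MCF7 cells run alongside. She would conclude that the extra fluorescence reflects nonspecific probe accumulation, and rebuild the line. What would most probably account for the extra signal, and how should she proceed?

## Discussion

The student's conclusion assumes that any uptake driven by ATP13A4 must be sensitive to benzyl viologen. At 1 mM, the inhibitor is probably in hundredfold to thousandfold excess over the probe, and the MCF7 response shows that the stock and timing work. But that is the concentration outside the cells. Benzyl viologen is a dication, and ATP13A4 belongs to a family of pumps acting largely in endosomal membranes, where I cannot assume the same exposure. Nor does reduced uptake in MCF7 show that the drug binds ATP13A4 itself.

Uptake involves surface binding, internalisation and export into the cytosol, and the drug could inhibit a step that limits MCF7 but has spare capacity in the overexpressers. If a step has tenfold more capacity than it needs, even 80% inhibition leaves twice what is required, and fluorescence may hardly move. Real transport could therefore look resistant.

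How well does nonspecific accumulation compete as an explanation? Gating on live singlets largely removes leaky cells and aggregates, and washing removes loosely bound probe. A 20% increase in diameter gives only about 1.7 times the volume, so size is unlikely to explain much brighter cells. Transduction or excess membrane protein could increase endocytosis or acidic trapping, which parental cells do not control for. Still, a large gain in polyamine signal after adding a polyamine transporter is more simply explained by its activity, and rebuilding would probably reproduce the result.

The distinction I need is whether the signal requires the pump to cycle. Changing the phosphorylated aspartate in the DKTGT motif to asparagine should abolish transport while preserving the burden of overexpression.

I think genuine ATP13A4-dependent uptake is the most probable source, though I am unsure why it escapes inhibition. She should keep the line and compare it with that catalytically dead mutant at matched expression. If the mutant falls near parental levels, she can measure her variants against that baseline.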